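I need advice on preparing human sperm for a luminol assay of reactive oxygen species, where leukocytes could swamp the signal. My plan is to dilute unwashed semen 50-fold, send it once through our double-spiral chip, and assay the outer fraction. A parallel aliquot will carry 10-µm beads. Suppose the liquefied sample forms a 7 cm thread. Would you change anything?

Yes, I would make it four passes. Your sample would be well past the 4 cm mark for high viscosity. In semen like that, dilution still leaves most leukocyte-sized beads exiting beside normally focused sperm on the first run. A healthy sperm count would give you no grounds for attributing the luminol signal to sperm.

Prepare 50 mL of each diluted aliquot and pump at 2 mL/min per channel. Send the inner stream to waste and return the outer collection to the inlet, repeating until four passes are complete. Make sure your dead volume allows for an end volume near 3 mL.

In the spiked aliquot, measure bead carryover as well as sperm recovery. The opening pass or two will separate badly, but by the end nearly all beads will be gone and most sperm will remain.

That outcome is established for beads, and real leukocytes in unwashed semen may not match it. Run the four passes, count leukocytes in the final fraction, and report that count beside the luminol reading.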